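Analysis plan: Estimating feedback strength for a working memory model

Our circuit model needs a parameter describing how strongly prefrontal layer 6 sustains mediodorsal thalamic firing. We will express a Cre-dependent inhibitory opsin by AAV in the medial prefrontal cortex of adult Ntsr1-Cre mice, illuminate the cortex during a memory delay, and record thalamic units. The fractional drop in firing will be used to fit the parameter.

Prefrontal Ntsr1-Cre labeling is mainly layer 6 corticothalamic in some laboratories (a line listed as GN209), but in others marks accumbens-projecting layer 5a and skips layer 6 (GN220). Fitting immediately could thus assign another pathway's effect to our parameter.

We will first verify our founder and, whichever it is, immunostain a viral reporter and layer markers in three mice, count cells by layer, and image accumbens and thalamus. If layer 6 cells and thalamic axons prevail, we will fit recordings from this colony. Otherwise, we will record from FoxP2-Cre mice after equivalent validation.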